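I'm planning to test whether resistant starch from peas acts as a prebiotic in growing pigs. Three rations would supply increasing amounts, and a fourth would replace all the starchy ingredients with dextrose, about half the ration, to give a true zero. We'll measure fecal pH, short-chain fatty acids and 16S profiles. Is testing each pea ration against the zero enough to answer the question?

A fecal sample reflects the animal's health as well as what its bacteria were fed. In Beagles, a starch-free diet near 45% dextrose produces diarrhea, high fecal pH, low short-chain fatty acids and an altered microbiota, making ordinary corn diets look strongly prebiotic. If that comes from sugar drawing water into the bowel, your zero could mislead you too, though pigs may handle the load quite differently.

So give it to a few pigs for up to a fortnight. Compare stool consistency, fecal dry matter, intake and growth with pigs on the normal ration, stopping if stools are repeatedly loose or intake and weight slip. Should it fail, pregelatinized starch is a reasonable bet to replace the dextrose, subject to another pilot.

Corn diets spanning roughly 0.5–2% resistant starch give dogs similar fatty acid totals and microbiota, but laboratories don't all agree, and peas in pigs need their own test. Assay your finished feeds, track tolerance throughout, compare every pair, and judge the pea starch only on rations that keep the pigs healthy.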